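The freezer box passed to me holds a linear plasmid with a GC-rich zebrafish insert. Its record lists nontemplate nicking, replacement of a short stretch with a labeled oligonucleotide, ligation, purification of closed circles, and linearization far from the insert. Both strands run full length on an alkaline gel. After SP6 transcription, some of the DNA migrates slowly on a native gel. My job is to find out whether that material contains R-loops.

The standard first move is to treat with RNase H and see whether the slow material and its S1 sensitivity go away. Is there any reason I shouldn't?

That expectation can fail when an R-loop begins at an open nontemplate nick. The loose strand can fold up, so destroying the RNA leaves a template gap and S1 cuts more. This preparation was nicked once, but it was then ligated and selected as closed circles, and the alkaline gel shows continuous strands. The ends made by linearization are far away. There is no free end at the insert, so the displaced strand should pair with the template again.

I'll go ahead normally. I'll split transcribed DNA between RNase H and buffer, then run each with and without S1, beside untranscribed DNA handled identically. An S9.6 supershift on spare aliquots will independently report hybrids. If RNase H removes the slow material and the supershift, and returns S1 sensitivity to the untranscribed level, I'll call these R-loops. If the shift remains, I'll start by checking the enzyme on a known hybrid.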